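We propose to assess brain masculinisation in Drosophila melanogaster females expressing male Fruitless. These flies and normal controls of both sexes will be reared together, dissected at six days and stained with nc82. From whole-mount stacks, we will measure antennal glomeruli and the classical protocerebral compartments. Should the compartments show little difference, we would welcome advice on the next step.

Review: Many readers will worry about age and diet affecting brain size, but your common rearing and fixed age cover that.

My concern is that each measurement spans tissues that need not respond together. The unresponsive portions then drag the result toward zero. Bacterial toxicity assays can fail in a related way, when opposing changes in maximal growth and nutrient affinity leave one overall rate looking normal.

Your compartments cut across the dimorphic regions and include much else. A weak result could therefore be misread as showing that Fruitless leaves the protocerebrum female.

Before adding flies, reopen the raw stacks. The ring around the mushroom body peduncle, the arch above the central complex, their lateral junction and the pars intercerebralis are visibly larger in males. They allow nearly perfect sexing, and the first three outperform the glomeruli. Train observers on matched slices from separate normal brains, verify them blind, and have them score these regions first in coded specimens. Expect your experimental females to look male, although their enlargement is only about 25%, against about 40% in males.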